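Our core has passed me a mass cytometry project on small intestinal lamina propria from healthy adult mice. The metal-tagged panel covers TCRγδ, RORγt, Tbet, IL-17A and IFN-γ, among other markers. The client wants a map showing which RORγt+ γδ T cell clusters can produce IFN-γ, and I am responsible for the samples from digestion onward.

Metal tags can only detect what the culture has induced, so I still need IL-23 priming. With PMA/ionomycin alone, my map would be almost blank for IFN-γ in these cells. With IL-12, I would underfill the cluster making both IL-17A and IFN-γ, and so underestimate the total.

The suspensions will spend 3 hours at 37°C with 40 ng/mL mouse IL-23 and no transport inhibitor. Next I will add PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin as GolgiStop at 1 µL/mL, allowing a further 3.5 hours before staining.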